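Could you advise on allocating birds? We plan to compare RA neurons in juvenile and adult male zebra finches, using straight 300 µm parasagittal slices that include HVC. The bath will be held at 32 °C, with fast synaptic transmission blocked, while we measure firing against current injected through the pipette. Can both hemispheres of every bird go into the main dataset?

Temperature drift is the usual worry with firing rates, but your bath is controlled.

I did pause over a thin section through two distant, connected regions, since fibers that stray from such a section are severed. That is probably why straight parasagittal slices seem to retain less HVC input to RA, and why people measuring that input mount hemispheres dorsal side down on a ramp of about 26°, judging the plane by maximal evoked current.

For that loss to shrink a signal, though, the signal must arrive along those fibers. Yours comes from the pipette, with fast synapses blocked anyway. Cut both hemispheres flat and use them all. Interleave the ages across recording days, and analyze cells as nested within birds.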